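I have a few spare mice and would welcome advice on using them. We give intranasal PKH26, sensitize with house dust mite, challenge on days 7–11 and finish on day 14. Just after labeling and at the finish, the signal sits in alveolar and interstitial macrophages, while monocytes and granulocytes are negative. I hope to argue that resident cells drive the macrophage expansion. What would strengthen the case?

Test specificity on day 8 and on day 11 or 12. Dendritic cells can acquire dye temporarily during challenge, which all your existing checks could miss. Each day, take three or four labeled mice per allergen and saline group, plus an undyed allergic control. The best timing remains uncertain.

Separate dendritic cells from macrophages with CD64 and MerTK, then report their labeled number and fraction. If they are positive, see whether your conclusion survives tighter gating, and seek independent evidence of residency. Interstitial labeling can occur normally, so quantify it as your baseline.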